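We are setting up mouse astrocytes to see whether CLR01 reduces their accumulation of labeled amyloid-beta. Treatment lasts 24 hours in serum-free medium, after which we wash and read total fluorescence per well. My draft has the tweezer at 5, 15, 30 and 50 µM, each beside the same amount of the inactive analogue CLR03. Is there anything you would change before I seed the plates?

Run an astrocyte viability titration first, and use CLR03 only where MTT and nuclear counts stay at 90% of vehicle or better. Test CLR01 alongside it, with your intended density, medium and timing. The analogue may be the more toxic compound: sparse evidence from serum-starved human fibroblasts suggests harm above 16.7 µM within a day, with CLR01 tolerated through 50 µM. Losing control cells would dim those wells and understate inhibition. If CLR03 passes only at 5 and 15 µM, test specificity there. Judge 30 and 50 µM CLR01 against vehicle, monitoring viability and making no specificity claim.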